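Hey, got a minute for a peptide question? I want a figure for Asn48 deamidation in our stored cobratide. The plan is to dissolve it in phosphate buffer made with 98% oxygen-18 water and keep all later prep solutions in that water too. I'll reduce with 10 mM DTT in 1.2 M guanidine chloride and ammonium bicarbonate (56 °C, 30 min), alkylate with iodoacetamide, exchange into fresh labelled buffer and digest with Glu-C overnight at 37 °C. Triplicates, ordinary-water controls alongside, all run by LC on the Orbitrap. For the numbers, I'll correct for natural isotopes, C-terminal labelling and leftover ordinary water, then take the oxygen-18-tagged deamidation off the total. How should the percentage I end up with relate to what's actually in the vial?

Let's follow residue 48 out of the vial. If it has already deamidated, we carry it through at +0.984 Da. If it deamidates during our warm reduction or overnight digest, it takes oxygen from labelled water and gains about 2.99 Da. That artefact could reach tens of percent at an Asn-Gly site, but we label from dissolution onwards and correct for the overlapping isotopes. If 30% reacts, 2% ordinary water contributes only 0.6 percentage points, which we also correct.

Could old deamidation acquire the tag? Asp and isoAsp can cycle through succinimide, but much more slowly than Asn reacts, so we should lose only a few percent of that pool. Any succinimide already in the vial will open with label and be counted as artefact, although it is usually a minor species unless storage favoured it, as mildly acidic conditions can.

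Next, could we selectively lose one form? Alkylation and buffer exchange should treat them almost identically. Glu-C can cut after the new Asp48, particularly in phosphate, removing it from our measured peptide. However, that cleavage is far slower than cleavage after Glu, and typically about three quarters of the product is resistant isoAsp. Even complete cleavage would cost only about a quarter, and we expect much less. We can look for that fragment in the same runs.

So our corrected percentage should closely approximate the Asp48 plus isoAsp48 in the vial, perhaps slightly low, and sit well below the ordinary-water total. We should integrate both isomers and keep all forms, including tagged ones, in the denominator.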